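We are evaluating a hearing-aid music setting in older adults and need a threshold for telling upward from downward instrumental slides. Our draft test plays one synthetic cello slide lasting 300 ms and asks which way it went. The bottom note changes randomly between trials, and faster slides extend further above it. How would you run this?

I would play three slides per trial. With only one, people partly answer "up" because it sounds high, however you randomize the notes, so your fastest falls may be mislabeled.

Choose one pitch range for each trial. Play a reference in either direction, then its duplicate and its pitch reversal in random order, and ask which differed. Sharing the range largely neutralizes height. Vary speed to find the discrimination threshold, fitting each target direction separately.

Evidence for your population is thin, so plot accuracy against bottom note. Opposite slopes for rises and falls mean height still matters.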